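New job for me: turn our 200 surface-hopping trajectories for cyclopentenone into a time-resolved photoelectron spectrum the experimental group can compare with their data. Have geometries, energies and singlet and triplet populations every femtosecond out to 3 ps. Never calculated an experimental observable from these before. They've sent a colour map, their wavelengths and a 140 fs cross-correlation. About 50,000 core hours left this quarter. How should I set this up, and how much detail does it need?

Calculate ionization energies and Dyson norms on a subset of your geometries, then sum and broaden. At 140 fs resolution, that is usually enough.

1. Sample every 20 fs to 500 fs, then every 100 fs, giving about 10,000 geometries.
2. Time 50 first, using your dynamics method and about three to five cation doublets. Two core hours each would total 20,000. Triplets also need quartets if the probe reaches them.
3. Shift the energies to match the measured ground-state vertical ionization energy, and check your excitation energy too.
4. For each active state, place sticks at the probe photon energy minus each vertical ionization energy, weighted by the squared Dyson norm. Discard closed channels.
5. Broaden by about 0.2 eV, interpolate onto a uniform time grid with zeros before excitation, and convolve with a 140 fs Gaussian.
6. Bootstrap over trajectories for errors, and compare maps and band-integrated traces.

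Ask for their numerical data, whether 140 fs is the full width at half maximum, and whether ionization takes one probe photon or two. Run 20 trajectories through first, plotting each singlet and triplet separately beside its population, since signal can vanish simply because the probe no longer reaches the cation. Each state ionizes mainly to the cation state left by removing its excited electron, so check that your doublets include it. If that channel is closed, tell the group that their map may miss a step and what probe energy would reveal it.

If Dyson norms prove impractical, equal weights for those main channels, where open, give rough band positions. Continuum calculations are mainly worthwhile for angular distributions.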